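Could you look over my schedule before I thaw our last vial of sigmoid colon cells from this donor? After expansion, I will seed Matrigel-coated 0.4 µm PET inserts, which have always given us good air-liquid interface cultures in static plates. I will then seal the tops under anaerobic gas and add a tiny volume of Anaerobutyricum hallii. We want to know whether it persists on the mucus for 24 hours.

Build different supports before thawing. Your usual monolayers may disintegrate under anaerobic coculture, and larger pores alone will not give confluence. Use collagen-filmed 8 µm PET.

1. Treat the membrane with plasma (5 minutes) and 5% aqueous 3-aminopropyltriethoxysilane (one hour). Wash, apply 1% glutaraldehyde (30 minutes), and air-dry.
2. Gel 200 µL of neutralized 1 mg/mL collagen I on it in a 12 mm mold (37 °C, 30 minutes). Unmold and dry at 40 °C for at least 5 hours.
3. Rinse, tape to oxygen-impermeable inserts, disinfect with 70% ethanol, dry, rinse with PBS, and coat with 1% Matrigel.
4. Allow six days submerged and four in air. Whenever cells are unsubmerged, provide 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium (20 ng/mL Wnt-3a).
5. Plug anaerobically, incubate normally, and verify apical oxygen below 1% by about 18 hours before inoculating.

Experience across donors is scant, so rehearse the entire exposure alongside your old inserts. Judge by edge-to-edge coverage, because nuclear death stains overlook cells that have fallen off.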